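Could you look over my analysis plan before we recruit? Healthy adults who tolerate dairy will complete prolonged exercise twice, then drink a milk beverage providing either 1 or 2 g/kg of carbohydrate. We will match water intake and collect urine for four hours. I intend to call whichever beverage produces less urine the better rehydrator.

Add stool collection to both visits. Exercise can leave even dairy-tolerant adults unable to absorb all of the larger dose, so water apparently saved from urine may leave through the bowel instead.

Weigh every stool and dry a portion to find its water fraction. From water consumed, subtract urine, stool mass times that fraction, and sweat and breathing losses. Compare these balances person by person, recording zero stool when none is passed, and ask the next morning about diarrhoea. Evidence is too limited for a fixed correction, so let your measured losses decide the ranking.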